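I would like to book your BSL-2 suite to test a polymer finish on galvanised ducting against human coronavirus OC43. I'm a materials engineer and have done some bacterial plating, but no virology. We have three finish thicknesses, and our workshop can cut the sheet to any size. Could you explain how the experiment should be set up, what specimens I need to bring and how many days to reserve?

Plan on three weeks, with about five days of cabinet time: a pilot followed by three independent runs. I would base the test on ISO 21702, with a trained virologist handling the virus and cells while you learn. Before fixing dates, we need to agree the risk assessment and your induction, and confirm that cells and titred OC43 are ready. Preparing those can add two to three weeks.

Cut flat 50 × 50 mm coupons from one sheet. Bring 15 of each thickness and 30 unfinished, which covers triplicates, controls and spares. Deburr them, label the backs and seal the backs and cut edges with an inert coating, because dissolved zinc can affect both virus and cells. We will add 24 sterile plastic dishes as an inert reference, since galvanising may be antiviral itself and make a working finish look useless. Even stainless steel can cut recoverable OC43 during long wet contact.

The work would run as follows:

1. Pilot the method on spare coupons and plastic, checking virus recovery after 24 hours and that washings neither harm the cells nor keep inactivating virus.
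2. Put 0.4 mL of virus on each coupon or dish, cover with 40 × 40 mm film, and hold at 25 °C and at least 90% humidity for 24 hours. Use three specimens per surface per run.
3. Recover three additional unfinished coupons and three dishes immediately to establish the starting titre.
4. After exposure, wash each specimen into 10 mL of neutraliser and titrate tenfold dilutions on susceptible cells, such as HCT-8, at 33 °C.
5. Read the infectious titre (TCID50) after five to seven days, preferably by immunostaining, as OC43 cell damage can be subtle. Report log reductions against both unfinished metal and plastic. The latter departs from the standard and includes any effect of exposed zinc.

If unfinished metal retains far less virus than plastic, add a drying test, so bring a dozen 25 mm squares of each surface too. Dry 75 µL uncovered in the cabinet for about three hours, and confirm that bare metal now stays close to plastic before crediting the finish.

Book the pilot in week one, overlapping main runs in week two and readouts in week three, with brief visits between. If your question is performance in a dry duct, substitute dried droplets at service humidity, since wet film can misrepresent it. Send the finish's safety data sheet beforehand, and tell us whether it tolerates ethanol cleaning.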